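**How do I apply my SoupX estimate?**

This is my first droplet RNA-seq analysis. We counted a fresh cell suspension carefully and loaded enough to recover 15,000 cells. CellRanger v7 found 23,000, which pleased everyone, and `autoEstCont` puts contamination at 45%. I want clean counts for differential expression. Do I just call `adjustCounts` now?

**Best answer**

Hold off, because those extra calls may be empty droplets, which can multiply the estimate and make correction strip real expression. Look for a separate low peak in a log-UMI histogram. If you find one, rerun CellRanger with `--force-cells=18000`, raising that number if the peak vanishes entirely. Remove barcodes below this library's trough, sparing any cluster with distinctive markers. Then recluster and estimate again, using the complete raw matrix for background. Starting 20% above target is only a rule of thumb, so confirm that nearby caps agree before correcting.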